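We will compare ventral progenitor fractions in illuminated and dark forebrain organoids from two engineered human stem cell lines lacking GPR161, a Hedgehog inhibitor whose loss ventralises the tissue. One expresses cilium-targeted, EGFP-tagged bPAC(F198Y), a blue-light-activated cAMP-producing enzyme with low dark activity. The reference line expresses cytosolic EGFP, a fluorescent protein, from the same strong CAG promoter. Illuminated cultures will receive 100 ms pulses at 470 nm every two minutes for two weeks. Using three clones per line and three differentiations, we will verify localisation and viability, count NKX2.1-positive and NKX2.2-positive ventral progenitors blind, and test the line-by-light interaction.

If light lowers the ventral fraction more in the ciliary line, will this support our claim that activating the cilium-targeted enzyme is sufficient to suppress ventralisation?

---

Blue light reaches the medium and every cell as well as the enzyme, so it could alter patterning through heat or reactive oxygen. The exposure is modest, though. A tenth of a second every two minutes is under 0.1% of the time, or about seventeen minutes in two weeks, with long gaps for cooling. Intensity still matters, but both lines receive the same light and both contain EGFP, so shared effects are accounted for in the interaction. Poor penetration into the organoids would tend to shrink a real effect.

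The enzyme is also present in the dark, where residual activity or crowding of the cilium could shift the starting ventral fraction. However, this variant has low dark activity, and each clone is compared with its own unlit cultures. A baseline already near zero would leave less room for a fall, working against the result we are supposing.

Once made, cAMP can diffuse out of the cilium, and a strong promoter may leave some enzyme in the cell body. Because that compartment is thousands of times larger, even faint fluorescence there could represent much of the total. Cytosolic EGFP makes no cAMP, so it cannot tell us which pool matters. That would undermine a claim that cAMP acts specifically within cilia, but we claim only that activating this targeted enzyme is sufficient, which holds wherever its product travels.

Finally, the ventral fraction could fall because cells die or because one clone behaves oddly. The viability checks address the first possibility, and three clones across three differentiations address the second. Blind counting of two markers also makes scoring bias an unlikely explanation.

Yes, a greater light-induced fall in the ciliary line would support the claim as worded, in these GPR161-deficient organoids. We can be fairly confident of that reading, particularly since cAMP activates protein kinase A, an established brake on Hedgehog signalling downstream of GPR161. We should go ahead as planned.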